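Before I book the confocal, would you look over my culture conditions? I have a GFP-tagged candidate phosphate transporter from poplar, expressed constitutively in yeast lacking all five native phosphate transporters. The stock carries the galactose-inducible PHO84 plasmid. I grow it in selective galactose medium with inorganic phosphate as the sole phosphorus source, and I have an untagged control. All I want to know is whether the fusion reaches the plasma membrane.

Your galactose medium keeps PHO84 switched on, so the cells get phosphate regardless of the poplar protein. Trouble arises in glucose complementation tests, where a weak candidate must satisfy the whole phosphorus demand and can appear inactive. Those tests warrant plates with and without 1 mM glycerol-3-phosphate. Your imaging places no such demand on the candidate, so keep your medium. Harvest in exponential phase, image alongside a plasma membrane marker, and use the untagged cells to assess autofluorescence. Report localization only, because growth here says nothing about the candidate's activity.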